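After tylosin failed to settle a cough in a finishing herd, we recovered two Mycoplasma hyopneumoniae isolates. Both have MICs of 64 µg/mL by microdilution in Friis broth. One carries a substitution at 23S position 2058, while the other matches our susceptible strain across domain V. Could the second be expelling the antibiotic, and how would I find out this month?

The usual test adds 20 µg/mL reserpine and looks for a lower MIC, but that dose, though used in other mycoplasmas, restrains M. hyopneumoniae itself. The resulting slow color change can pass for blocked efflux.

Use 5 µg/mL instead. It can preserve normal growth while bringing an MIC down several hundredfold. Test all three strains in parallel tylosin rows with reserpine or equal DMSO, plus antibiotic-free wells for both conditions.

Because this dose has little backing outside one laboratory lineage, validate it that same week. Grow about 10⁶ CFU/mL with 0, 5, 10 and 20 µg/mL and matched solvent. Any dose turning later than the control is unusable, and if that includes 5, repeat lower. Daily colony counts over 96 hours should also coincide with the control's.

If the second isolate's MIC repeatedly falls to a quarter or less, efflux is supported, though the pump remains unknown. Expect the mutant to remain resistant, with little or no movement. A negative result would not rule out a partly inhibited pump.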